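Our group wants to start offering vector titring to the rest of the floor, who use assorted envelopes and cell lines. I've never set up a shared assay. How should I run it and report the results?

I'd titre everything on one reference line, plus the user's target cells where possible, because titre depends on the envelope and the cells' receptors.

1. Agree biosafety approval, and record each vector's envelope, promoter and insert.
2. Bank low-passage 293Ts, adding permissive lines for envelopes they don't support, such as ecotropic.
3. Seed 50,000 cells per well in 24-well plates, counting a spare well at transduction.
4. Run duplicate fivefold dilutions, untransduced cells and an aliquoted reference vector, keeping volume and enhancer constant.
5. Read by flow at 72 hours. Without a marker, measure integrated copies by ddPCR after passaging.
6. Using wells 2 to 20% positive, calculate TU/mL as starting cells × fraction positive ÷ mL of undiluted vector.

Report titre with the cell line, envelope, conditions and reference result. Report negatives as "below detection on this line". Tell users that cells lacking the envelope's main receptor need their own titration, since a listed alternative may admit very little vector, as with BaEV on human cells without ASCT2.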